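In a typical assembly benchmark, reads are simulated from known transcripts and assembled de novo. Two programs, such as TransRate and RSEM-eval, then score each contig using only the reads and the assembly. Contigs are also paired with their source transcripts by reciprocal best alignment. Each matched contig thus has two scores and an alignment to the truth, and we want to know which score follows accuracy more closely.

Start with what each number measures. Accuracy is F = 2PR/(P + R), where P and R are correct bases divided by contig length and transcript length, respectively. Nothing in this formula penalizes redundancy.

The scores, however, depend on assigned reads, for which contigs compete. If contig A lies inside B, every read fitting A also fits B, and probabilistic assignment can give B all of them. A then scores at the bottom even when its F is high.

A pooled correlation therefore mixes the treatment of redundancy with the grading of everything else. Because the mixture differs between scorers, it can decide their order.

It follows that we need two analyses. Flag TransRate's minimum scores and RSEM-eval scores at or below zero, confirming that accurate flagged contigs are contained and nearly readless. Calculate both Spearman correlations on all matched contigs, averaging tied ranks, then again without contigs flagged by either program. Since filtering selects on the scores, report both analyses, with counts and paired bootstrap intervals for the differences. Declare a winner only if they agree.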